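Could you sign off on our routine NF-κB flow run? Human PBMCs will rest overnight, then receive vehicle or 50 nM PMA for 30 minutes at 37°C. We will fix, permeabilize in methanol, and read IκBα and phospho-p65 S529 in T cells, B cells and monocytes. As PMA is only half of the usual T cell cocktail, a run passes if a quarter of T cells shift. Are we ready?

Look at where your pass mark comes from. It uses what cells need to finish a program to estimate how many will start one part of it. Early signals can be running in every cell even when another input needed for the finish is missing.

The cocktail is meant for making cytokines, but your markers lie close to IκB kinase, which PMA probably engages through protein kinase C. Your threshold is therefore too lenient, and could pass a run with degraded reagent or cold tubes.

Under your conditions, PMA needs no ionomycin to activate NF-κB in essentially all T cells, and B cells too. Require both populations to move as a whole against their own vehicle controls, with IκBα down and phospho-p65 up. Set the distances in a pilot, because a shifted peak can still overlap vehicle. If a large T cell subset stays behind, check the PMA, temperature and fixation. Expect no robust monocyte shift, and validate that gate with a third tube containing 100 ng/mL ultrapure LPS.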